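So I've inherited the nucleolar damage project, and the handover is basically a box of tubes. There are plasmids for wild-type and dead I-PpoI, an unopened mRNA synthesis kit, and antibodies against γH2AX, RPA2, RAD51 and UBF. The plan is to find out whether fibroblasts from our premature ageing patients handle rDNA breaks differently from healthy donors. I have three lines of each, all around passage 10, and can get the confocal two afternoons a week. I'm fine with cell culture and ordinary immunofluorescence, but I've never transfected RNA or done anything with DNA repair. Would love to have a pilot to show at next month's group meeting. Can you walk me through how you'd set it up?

I'd pilot one patient and one healthy line, matched for passage and growth.

- In week one, verify the plasmids and kit promoter match, linearise downstream of the insert, and make capped, polyadenylated mRNA. Work RNase-free, check it on a gel and freeze aliquots at −80°C.
- In week two, try 100, 250 and 500 ng per 24-well coverslip with MessengerMAX. At six hours, look for γH2AX beside UBF caps at nucleolar edges. If dead enzyme is toxic too, use modified nucleotides.
- In week three, compare wild-type, dead and untransfected at 2, 6 and 24 hours, pairing UBF with each damage marker. For RPA2 and RAD51, briefly pre-extract with cold 0.2% Triton.

Score 100 cells per condition blind, with an EdU pulse because slower growth can mimic repair defects. Compare two-hour RPA2 within S/G2 cells (EdU-positive or 4N by DAPI). Score G1 separately, since it tends to gain RPA2 only later, though fibroblast timings may differ. Save conclusions for all six lines, checking delivery with GFP mRNA.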